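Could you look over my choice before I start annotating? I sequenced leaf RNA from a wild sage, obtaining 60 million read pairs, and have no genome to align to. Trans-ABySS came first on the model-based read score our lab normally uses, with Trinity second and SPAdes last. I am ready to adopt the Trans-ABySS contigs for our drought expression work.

If that score is RSEM-EVAL, hold off. It leans toward complete assemblies even when they carry many duplicates and false joins, and its size penalty is an unreliable safeguard. TransRate could put SPAdes first, although it has its own weakness of overlooking fragmentation. Not every group sees this reversal, so check by running both with matching reads and length cutoffs.

Next, tabulate complete BUSCOs, proteins recovered almost whole in one contig, and duplicated BUSCOs. If a leaner candidate recovers about as many whole genes as Trans-ABySS, adopt it, and report both scores.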